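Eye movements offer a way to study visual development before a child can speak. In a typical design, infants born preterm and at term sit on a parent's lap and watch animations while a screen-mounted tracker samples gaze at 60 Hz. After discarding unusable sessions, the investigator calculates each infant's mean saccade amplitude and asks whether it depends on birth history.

A saccade sampled this slowly spans only a few points, so brief dropouts can shorten or erase it. The group tracked less well may therefore show smaller saccades, even among accepted sessions. Calculate each infant's percentage of invalid samples, and fit `amplitude ~ group + age + sex` with and without that percentage as a continuous covariate. Do so even if prematurity explains the dropouts, because their effect is measurement error. Provided losses overlap between groups, compare and report both estimates with confidence intervals. A difference that vanishes may be real, but cannot be separated from recording quality.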